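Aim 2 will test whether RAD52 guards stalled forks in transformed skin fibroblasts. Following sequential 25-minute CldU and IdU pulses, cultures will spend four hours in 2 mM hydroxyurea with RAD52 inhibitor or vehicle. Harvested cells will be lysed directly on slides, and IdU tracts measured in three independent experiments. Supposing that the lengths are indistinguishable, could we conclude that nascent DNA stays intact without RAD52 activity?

Review: The inference runs from an unbroken signal to an undamaged object, although the object has two parts and each can produce that signal alone. Redundancy of this kind makes a measurement blind to damage until both parts are gone, however often it is repeated.

Both strands of a reversed fork's arm contain IdU. If MRE11 removes one, the antibody still traces the other for its full length. This appears to be what happens in RAD52-inhibited fibroblasts, although the fibre evidence is limited to one line and one inhibitor. Equal lengths would therefore argue only against extensive loss of both strands, and the aim could report protection at forks that are being degraded.

Please add S1 nuclease digestion, which converts this hidden loss into measurable shortening and should not be reserved for studies of gaps. Permeabilise attached cells in buffer with 0.5% Triton X-100, wash, and treat with 20 U/mL S1 or buffer alone for 30 minutes at 37°C before spreading. Include each condition with and without 50 µM mirin. Shortening against digested vehicle controls that requires S1 and is rescued by mirin would support degradation. Because S1 also cuts daughter-strand gaps, confirm by non-denaturing immunofluorescence after a 20-minute IdU pulse that the exposed strand is nascent.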